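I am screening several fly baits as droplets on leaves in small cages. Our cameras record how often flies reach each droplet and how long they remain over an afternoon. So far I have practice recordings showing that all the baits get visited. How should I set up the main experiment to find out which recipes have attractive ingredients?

Most people would first put each bait opposite water. That can be too easy a contest, because even a gel with no food in it can draw many more visits and much longer contact than water, sometimes rivalling bait.

Instead, put each bait opposite an equal volume of plain agar that stays raised all afternoon. Give other cages agar opposite water to measure the response to the blank itself. Randomise sides, and analyse each pairing separately with cages as replicates. Report bait-to-agar ratios with confidence intervals, and credit a recipe with extra attraction only when it outdraws agar.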